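When two processes can deliver the same result, measuring that result may conceal the failure of one.

Bacteria can be engineered to insert a phosphate-bearing amino acid at a stop signal in a gene's message. In strains that cannot terminate there, failed insertion puts in an ordinary amino acid. Dense, cool cultures then yield plenty of full-length protein, mostly without phosphate.

Likewise, physiologists gauge dopamine release in brain slices from electrically evoked receptor currents. The stimulus also excites norepinephrine fibres, which activate the same receptors, so some current persists when dopamine release is disabled. In both cases, a second source's output is credited to the first.

**Exercise**

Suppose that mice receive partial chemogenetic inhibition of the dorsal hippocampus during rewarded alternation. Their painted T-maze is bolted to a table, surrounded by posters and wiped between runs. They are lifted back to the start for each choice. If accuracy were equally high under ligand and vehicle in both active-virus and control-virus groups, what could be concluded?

**Solution**

Only that this version of the task remains solvable. Like protein yield or receptor current, a correct choice doesn't reveal its source. Marks and textures survive wiping and could guide a mouse whose spatial memory is weakened, making the circuit seem dispensable. This probably happens in rats, and needs checking in mice.

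Add a condition that makes all cues within the maze unreliable. Use a symmetrical cross with one arm blocked, and rotate it unpredictably by 90° or 180°, either way, between sample and choice. Re-form the T, start from the same room position, and reward the room location opposite the sample. Borrowing the rat schedule, give at least four drug-free rotation sessions first. Test both versions with matched delays and handling. A concealed deficit should appear under rotation while controls stay well above chance.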